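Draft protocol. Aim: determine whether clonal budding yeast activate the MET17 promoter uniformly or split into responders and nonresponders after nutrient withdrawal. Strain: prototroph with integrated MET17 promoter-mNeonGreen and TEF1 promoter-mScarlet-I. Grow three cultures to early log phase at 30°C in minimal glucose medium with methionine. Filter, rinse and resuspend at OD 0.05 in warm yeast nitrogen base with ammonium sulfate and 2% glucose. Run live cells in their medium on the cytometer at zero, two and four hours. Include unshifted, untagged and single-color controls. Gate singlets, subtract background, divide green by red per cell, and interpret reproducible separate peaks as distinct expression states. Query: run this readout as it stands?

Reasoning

The cells first pass through a filter and rinse, which should remove nearly all external methionine without favouring any subpopulation. At OD 0.05, whatever carries over is dilute and shared by every cell. Internal pools may delay induction unevenly, but the two later samples should help distinguish a lag from a lasting split. Could starvation prevent some cells from making reporter? This is a prototroph with sulfate, ammonium and glucose, so it can make methionine and keep translating. Four hours at this density should exhaust neither glucose nor the oxygen needed for chromophore maturation.

Next they enter the cytometer alive and in their own medium, so there is no fixation or buffer change to alter fluorescence. A singlet gate may drop some large budded cells, which could shift the proportions slightly, but is unlikely to create or erase a whole expression state.

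Then the signals become a ratio. Red matures more slowly than green, and a growth adjustment could change its level, but I expect that to move or broaden a peak without splitting it. A denominator near zero could produce strange ratios, yet TEF1 expression should sit far above background, and integration removes plasmid loss as a source of dark cells. The untagged and single-color samples cover autofluorescence and spillover, while the unshifted culture shows where nonresponders should fall. Stable fluorescent protein averages over brief fluctuations, which suits a question about who responded over hours.

I find no step likely to manufacture or conceal reproducible separate peaks, and I am fairly confident in the design. I would run the readout as it stands.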